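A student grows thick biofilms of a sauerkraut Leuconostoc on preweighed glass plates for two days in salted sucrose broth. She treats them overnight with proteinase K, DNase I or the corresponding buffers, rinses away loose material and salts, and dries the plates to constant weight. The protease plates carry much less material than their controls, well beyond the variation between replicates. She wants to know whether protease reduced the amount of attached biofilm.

Question 1. When can a protease result misrepresent the amount of biofilm?

It can when crystal violet stands in for biomass. Protease, like periodate, can deepen staining, possibly by loosening cells that remain anchored by another polymer, such as DNA.

Question 2. Could that affect her measurement?

No. She weighed the material directly, so dye uptake plays no part.

Question 3. How should she proceed?

She should divide mean treated dry mass by mean control dry mass, give a confidence interval, and conclude that protease left less biofilm attached.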